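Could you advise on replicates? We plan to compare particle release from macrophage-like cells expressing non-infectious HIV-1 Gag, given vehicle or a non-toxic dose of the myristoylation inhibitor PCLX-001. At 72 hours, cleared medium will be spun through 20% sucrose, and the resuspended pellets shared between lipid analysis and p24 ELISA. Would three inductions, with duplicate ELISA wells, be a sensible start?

Yes, and I first checked whether your assay could be counting more than you intend. A signal exaggerates one component when other material that gives the same signal reaches the detector. With this inhibitor, p24 in whole medium can climb as particles disappear, apparently because soluble Gag escapes the cells.

That error needs soluble antigen in the assayed sample. Yours stays above the sucrose, so your ELISA reports particle-associated Gag and can be read as usual.

Run three independent inductions, each with its own vehicle control, and resuspend the pellets in equal volumes. Average the duplicate wells and calculate one treated-to-vehicle ratio per induction. Report anything below the lowest standard as an upper limit.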